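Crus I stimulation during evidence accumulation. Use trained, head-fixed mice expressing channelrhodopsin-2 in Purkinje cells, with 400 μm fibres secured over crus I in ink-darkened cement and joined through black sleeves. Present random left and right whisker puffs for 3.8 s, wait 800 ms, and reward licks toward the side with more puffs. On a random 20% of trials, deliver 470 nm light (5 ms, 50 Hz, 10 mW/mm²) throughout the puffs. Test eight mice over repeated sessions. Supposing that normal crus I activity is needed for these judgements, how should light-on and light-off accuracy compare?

Purkinje cells inhibit the deep cerebellar nuclei, so driving them at 50 Hz should replace the normal output of crus I with an imposed pattern while the evidence arrives. If the judgement depends on that output, choices should follow the difference in puff counts less closely. Random interleaving means that slow changes in thirst or attention affect both trial types alike.

The light could, however, have effects of its own, one being heating. A 400 μm fibre has a face of about 0.126 mm², so 10 mW/mm² corresponds to about 1.3 mW during a pulse. At a 25% duty cycle, the average is about 0.3 mW per fibre, delivered for under four seconds on one trial in five. The likely warming is roughly a tenth of a degree or less. Appreciable thermal changes in firing generally require several milliwatts of sustained light, around ten times this average, so heating is an unlikely explanation for a behavioural deficit.

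Visual distraction is the other possibility, since mice can see blue flicker. The black sleeves and darkened cement block the main escape routes, and blue light is strongly attenuated in tissue between the cerebellum and the retina. Any remaining glow would be faint, would carry no information about the correct side, and would have to distract trained mice from salient whisker puffs over repeated sessions. A substantial effect is improbable, and the same illumination in opsin-negative mice would confirm this directly.

Accuracy should therefore be lower on light-on trials than on light-off trials, moving toward the 50% chance level without necessarily reaching it. The psychometric curve relating choice to the right-minus-left puff count should be flatter, while light-off performance stays near its trained level. The deficit can reasonably be attributed to disrupted Purkinje cell activity.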